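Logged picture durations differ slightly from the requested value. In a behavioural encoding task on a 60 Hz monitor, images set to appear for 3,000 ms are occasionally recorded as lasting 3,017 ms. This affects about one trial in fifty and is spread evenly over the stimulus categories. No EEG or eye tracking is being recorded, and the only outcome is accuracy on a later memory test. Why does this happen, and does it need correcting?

This is an ordinary one-frame overrun, and it does not need correcting. A 60 Hz monitor redraws every 16.7 ms, so a picture can only stay up for a whole number of frames. Your 3,000 ms is 180 frames, and 3,017 ms is 181.

The likeliest reason is that the script waits for 3,000 ms on a clock and then asks for the picture to be removed. That request falls right at a refresh boundary, so it occasionally just misses and has to wait for the next one. Less often, the computer drops a frame because it is briefly busy loading an image, saving data or running something in the background.

Either way, the affected pictures get about 0.6% more viewing time on 2% of trials, which adds roughly a third of a millisecond to the average exposure. That is far too little to matter for later memory accuracy, and because it is spread evenly it does not favour any category. A single frame would matter for very brief or masked presentations, but it is negligible in a three second one.

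Keep all the trials and analyse them as planned, with no duration covariate. If data collection is under way, I would leave the script alone, since an edit is more likely to introduce a problem than to improve anything. In the methods you could write, "Images were displayed for 3,000 ms at 60 Hz, with approximately 2% of presentations lasting one additional frame (17 ms)."

If you want tidier timing in a future study, specify the duration as 180 frames, or request the offset about half a frame early, at 2,992 ms, so that it catches the intended refresh. Loading each image during the preceding fixation period takes care of most remaining overruns. If you do count frames, have the script check the refresh rate at startup, because the same 180 frames would last only 1.5 seconds on a 120 Hz screen.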